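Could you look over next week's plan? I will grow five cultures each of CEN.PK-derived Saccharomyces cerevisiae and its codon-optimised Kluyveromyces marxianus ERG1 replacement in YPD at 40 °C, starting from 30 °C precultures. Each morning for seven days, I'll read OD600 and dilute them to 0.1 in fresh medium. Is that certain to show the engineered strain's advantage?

You should expect it to, because these are the very conditions in which the benefit occurs. The first two passages give no detectable gain in 24-hour density, which is why an overnight test fails. From the third through the seventh, the engineered strain is ahead.

No design guarantees significance in every run, but seven passages are enough to reach stable growth and show a lasting lead. Hold the flasks at 40 ± 0.5 °C and compare each passage with a two-sided Welch's t-test. Carry on through the early ties and finish the week.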